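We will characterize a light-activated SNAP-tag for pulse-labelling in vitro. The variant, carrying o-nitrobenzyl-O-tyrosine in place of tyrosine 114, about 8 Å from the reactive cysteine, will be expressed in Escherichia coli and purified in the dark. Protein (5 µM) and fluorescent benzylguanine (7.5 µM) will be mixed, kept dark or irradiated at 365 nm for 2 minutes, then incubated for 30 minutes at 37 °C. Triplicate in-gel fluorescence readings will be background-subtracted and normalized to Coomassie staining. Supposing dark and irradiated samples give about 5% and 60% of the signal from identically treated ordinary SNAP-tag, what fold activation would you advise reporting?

The step your controls cannot see is what happens during the 30-minute incubation. Ordinary SNAP-tag reacts at roughly 10⁴ to 10⁵ M⁻¹ s⁻¹, so at these concentrations it finishes within a few minutes, and uncaged protein should too. Any slow dark reaction continues throughout. A rate constant of only about 4 M⁻¹ s⁻¹ would give your 5%, as would a small fraction of already uncaged protein. Saturation is therefore very likely, and the ratio could greatly understate the change in reaction rate. For pulse-labelling, however, the amount labelled with and without light is the useful comparison, and you measure that directly.

E. coli can also reduce some of the nitrobenzyl groups to a form that light cannot remove, which Coomassie staining would miss. This or incomplete photolysis could explain recovery stopping at 60%, but either is a real property of your preparation. Even complete recovery would only raise the ratio to 20.

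I would report about 12-fold activation of labelling yield (60/5), giving both percentages, the concentrations, the 2-minute irradiation and the 30-minute incubation. Avoid calling it a rate enhancement, which would need dark and irradiated time courses.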